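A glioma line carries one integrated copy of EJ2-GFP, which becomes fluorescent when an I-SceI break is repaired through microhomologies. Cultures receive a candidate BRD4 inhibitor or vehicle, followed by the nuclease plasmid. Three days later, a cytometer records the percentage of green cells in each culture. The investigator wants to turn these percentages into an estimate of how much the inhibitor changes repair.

Start with what the cytometer counts. A green cell comes either from repair of an I-SceI break, contributing R, or from nuclease-independent background, contributing B. The observed fraction is approximately R + B, so the usual comparison gives:

[R(drug) + B(drug)]/[R(vehicle) + B(vehicle)].

This tracks repair when B is small and unchanged. If the drug halves R but adds an equal amount to B, the ratio is one. Replicates only make that misleading value more precise, and transfection normalization leaves B in the numerator.

It follows that B must be measured under each treatment.

1. Run vehicle and drug with and without I-SceI, matching dose and duration. Do so for every drug and reporter line, since the artifact is sparsely documented and cannot be assumed present or absent.

2. Examine B first. If it is unchanged, use the ordinary comparison. If it rises appreciably relative to R, report confounding. Subtracting each treatment's B is only approximate, because additivity is itself an assumption.

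3. When confounded, supply the break independently of the integrated locus by linearizing a non-replicating reporter plasmid in vitro. Six-base microhomologies recessed 10 bases from the break favor dependence on polymerase theta.

4. Pretreat for about two hours, transfect with a differently colored marker, and read at 24 hours. Confirm an unchanged cell cycle, since a shift could itself alter repair.

5. Account for delivery by calculating F = (reporter-positive count × mean reporter intensity)/(marker-positive count × mean marker intensity).

6. F still reflects drug effects on expression, so transfect intact reporter in parallel for every treatment. Percent repair is 100 × F(cut)/F(intact). Compare this between drug and vehicle.

7. Validate the substrate by inhibiting polymerase theta, expecting to lose most of the signal. This does not replace step 1.

The resulting estimate concerns DNA without native chromatin or replication, after one day of exposure instead of three. A decrease therefore supports chromosomal inhibition without proving it.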